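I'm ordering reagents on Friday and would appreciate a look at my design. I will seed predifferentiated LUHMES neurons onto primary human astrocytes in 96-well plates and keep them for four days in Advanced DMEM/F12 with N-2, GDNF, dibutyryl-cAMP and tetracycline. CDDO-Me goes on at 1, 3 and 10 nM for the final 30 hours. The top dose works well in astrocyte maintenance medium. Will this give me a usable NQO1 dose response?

The curve is likely to be flat, at roughly vehicle level. That basal medium can drive astrocytic Nrf2 so high that inhibiting Keap1 has no further effect. Add Neurobasal and B-27 to Friday's order.

1. Hold astrocytes alone, at your intended density, for four days in maintenance medium, your LUHMES medium or Neurobasal/B-27.
2. Apply vehicle or 10 nM CDDO-Me for the last 30 hours, and verify that NQO1 readings stay linear.
3. Work out the baseline shift (test-medium vehicle / maintenance vehicle) and induction (CDDO-Me / matching vehicle). A large shift with induction near 1 suggests saturation, which matched controls alone would conceal.
4. Test whether Nrf2 siRNA, but not non-targeting siRNA, reverses the shift.
5. Adopt a base with a shift near 1 and preserved induction. Do this before withdrawing GDNF or cAMP or adding wells.
6. Check differentiation and induction with neurons present, and base replication on that effect and variance.

Don't skip the last step. Neurobasal/B-27 has only modest support, from astrocyte monocultures in a version containing 20 mM added KCl.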